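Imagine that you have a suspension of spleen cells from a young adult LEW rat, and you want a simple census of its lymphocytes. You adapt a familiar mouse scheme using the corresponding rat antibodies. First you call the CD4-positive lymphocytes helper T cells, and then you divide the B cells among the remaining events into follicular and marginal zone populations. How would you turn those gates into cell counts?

Start by identifying T cells with CD3 or TCR, and only then ask which have CD4. Unlike their C57BL/6 mouse counterparts, most marginal zone B cells in this rat carry CD4, and almost half shine as brightly as helper cells. Your borrowed scheme therefore makes two errors: it overcounts T cells, and it loses about half or more of the marginal zone population.

So gate those B cells as CD45RA-positive and HIS57-positive, whatever their CD4 signal. Then multiply each population's fraction of live singlets by your total live cell count.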